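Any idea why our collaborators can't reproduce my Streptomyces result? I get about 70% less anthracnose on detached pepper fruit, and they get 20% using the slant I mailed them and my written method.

My first suspect is that their Streptomyces preparation is less active than yours. Antifungal production is sensitive to medium ingredients, aeration and harvest age, and written methods often omit details such as flask baffles, fill volume or whether the broth is washed off. Compare those while watching each other prepare a batch.

Next is a tougher disease challenge. A different Colletotrichum isolate, riper fruit, another cultivar, deeper wounds or a shorter gap before inoculation can all reduce protection. Compare untreated lesion sizes first. If theirs are much larger, match the fruit and pathogen, and adjust the spore dose.

The culture may also have changed, since Streptomyces readily produces poorly active variants on subculture. Ask for a photo of a streak plate and look for bald, differently pigmented or contaminating colonies. Replace it with spores from your earliest good stock, stored as single-use aliquots in 20% glycerol at −80 °C.

The quickest way to separate these is a swap. Exchange ready-made preparations, chilled overnight, and have both labs test both on the same day, with untreated controls and about 20 fruit per treatment, scored blind. If failure follows their preparation, grow their culture by your method to distinguish strain from culture conditions. If both work only in your lab, exchange the pathogen and fruit next. If yours now fails too, repeat with a fresh batch, since activity may not survive storage.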